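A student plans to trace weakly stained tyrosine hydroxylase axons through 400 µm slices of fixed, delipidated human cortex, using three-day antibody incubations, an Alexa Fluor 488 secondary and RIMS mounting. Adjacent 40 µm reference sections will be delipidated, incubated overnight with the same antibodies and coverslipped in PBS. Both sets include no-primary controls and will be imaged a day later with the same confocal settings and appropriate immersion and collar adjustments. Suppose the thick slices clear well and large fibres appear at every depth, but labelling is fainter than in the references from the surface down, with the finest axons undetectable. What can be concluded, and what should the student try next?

The loss at the surface is what catches my attention. Poor antibody penetration should leave a bright rim and a dim core, and scattering or spherical aberration should also worsen with depth. Here even the first few microns are faint, despite three days in antibody and properly adjusted optics. Large fibres at every depth show that some antibody gets through, though they could lose much of their signal and remain visible.

Both sets were delipidated, so epitope loss from that step is a weak explanation. They are adjacent, making a real difference in innervation unlikely, and both waited a day before imaging. The no-primary controls reveal background, but cannot tell me whether specific signal has been lost.

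That leaves antibody supply and the mountant. Ten times as much tissue could deplete the antibody, although I would still expect the surface to be favoured. RIMS was designed to make tissue transparent while preserving fluorescent proteins, whose chromophores are sheltered inside a protein barrel. Alexa Fluor 488 is an exposed dye whose familiar brightness applies in aqueous buffer. Standard RIMS surrounds it with concentrated iohexol, a heavily iodinated compound that could quench its emission. That would dim every depth and push the finest axons below detection first, while sparing the references in PBS. It is my leading suspicion, but thickness, incubation and medium all changed together, so the comparison cannot prove it. Nor does it show that fine axons are absent or that longer staining would help.

The student should image fine axons in two existing reference sections, move one into RIMS, keep the other in PBS, and reimage the same fields a day later with matched settings and appropriate optical corrections. If only the RIMS section loses its fine axons, I would keep the staining protocol and switch to a non-iodinated mountant, such as a glycerol-based one matched to the tissue. If both hold their signal, I would keep RIMS and increase the amount of antibody per thick slice.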